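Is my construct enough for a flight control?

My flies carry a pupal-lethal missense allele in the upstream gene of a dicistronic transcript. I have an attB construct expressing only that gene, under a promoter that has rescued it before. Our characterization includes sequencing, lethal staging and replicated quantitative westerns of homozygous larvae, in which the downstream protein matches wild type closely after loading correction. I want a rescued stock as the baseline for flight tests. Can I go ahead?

Yes, use the construct you have.

With two proteins coming from one message, a point mutation in one frame can sometimes lower the other product too. In that case, replacing only the named gene may yield living but impaired flies, and a healthy baseline needs both coding sequences. An intact downstream frame or restored survival would not exclude that possibility. However, you have measured the downstream protein in homozygotes carrying this very allele, with replication and before they die, and it is normal. There is no deficit for a second coding sequence to fill.

From here it is an ordinary rescue.

1. Verify the plasmid sequence and integrate it at a well-characterized attP site, ideally on a different chromosome from your mutation to simplify the crosses. Stay with your proven promoter.

2. Bring the insertion and the mutation into the same genetic background as your wild-type comparison, then combine them and confirm the genotype.

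3. Count rescued homozygotes against the number expected from the cross. Record wing and body defects in everything that emerges before you select flies for testing, so that selection cannot flatter the rescue.

4. Compare otherwise wild-type flies carrying zero, one and two copies, with controls for the landing site. This reveals whether the insertion or extra upstream protein affects flight.

5. Test the rescued flies beside background-matched wild type of the same age and sex, reared at the same density and temperature. Use several independent vials and score them blind.

If survival, morphology and flight match wild type, you have your baseline. If flight falls short, start with the usual suspects, which are the level and tissue pattern of transgene expression, the insertion site and other mutations on the original chromosome.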